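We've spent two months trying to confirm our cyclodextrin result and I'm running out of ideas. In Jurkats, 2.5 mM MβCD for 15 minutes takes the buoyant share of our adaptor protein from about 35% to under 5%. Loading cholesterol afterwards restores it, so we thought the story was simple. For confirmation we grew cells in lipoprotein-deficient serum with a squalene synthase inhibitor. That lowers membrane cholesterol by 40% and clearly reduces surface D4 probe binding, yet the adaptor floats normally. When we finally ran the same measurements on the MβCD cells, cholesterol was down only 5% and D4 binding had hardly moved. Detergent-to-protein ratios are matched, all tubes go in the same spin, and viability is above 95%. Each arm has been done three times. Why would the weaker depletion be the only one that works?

My best bet is that MβCD is moving your adaptor by some route other than lowering cellular cholesterol. Your metabolic arm shows that flotation survives a substantial loss, including from the accessible surface pool.

I would first suspect removal of other lipids. MβCD can extract phosphatidylcholine and sphingolipids while cholesterol barely changes, though this varies with cells and conditions and needs checking in Jurkats. The rescue is less decisive than it looks, because added cholesterol might compensate for those lipids, and add-back also brings extra washes and recovery time. Measure all three per mg protein in detergent-free membranes from vehicle, MβCD, add-back and mock add-back cells, by TLC or mass spectrometry. Rescue with other lipids still low, or cholesterol above control, would suggest compensation.

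Next is a signalling response. MβCD can disturb tyrosine phosphorylation, calcium and actin in T cells, which could release an adaptor from its buoyant partner. Third is carryover into the lysis buffer, where cyclodextrin could alter extraction without affecting your intact-cell measurements.

Meanwhile, reprobe your existing fractions for flotillin, Lck and GM1. If only the adaptor moved, look at its interactions or palmitoylation. If everything moved, suspect extraction or a broader lipid change.

Then compare vehicle, empty MβCD and cholesterol-loaded MβCD, both at 2.5 mM for 15 minutes, with the loading titrated to leave cellular cholesterol unchanged. If the loaded version also works, net cholesterol removal isn't required. If it doesn't, it may simply extract less of the other lipids. Use the other three buckets for MβCD followed by three cold washes, MβCD followed by a mock add-back in plain medium, and untreated cells lysed with about 0.25 mM MβCD. Rescue by washing, with loss in the spiked lysate, identifies carryover, and extra washes are the fix. Recovery only in warm medium suggests lipid replenishment or a transient response, which I would follow with a phosphotyrosine time course and pretreatment with 10 µM PP2.

Cholesterol could still matter if the surface pool refills before you measure it, or if the chronically depleted cells have adapted. Chill cells immediately for D4 staining, using the same batch you lyse, and try cholesterol oxidase as an independent acute perturbation. If that also lowers D4 binding without moving the adaptor, I would stop seeking confirmation and describe the flotation as MβCD-sensitive and restored by cholesterol loading, without claiming cholesterol dependence.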